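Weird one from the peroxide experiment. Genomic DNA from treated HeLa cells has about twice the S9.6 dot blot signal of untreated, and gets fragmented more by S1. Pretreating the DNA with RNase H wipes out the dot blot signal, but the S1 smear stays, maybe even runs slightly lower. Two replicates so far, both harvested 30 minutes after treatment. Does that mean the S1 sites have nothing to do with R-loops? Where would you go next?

Not necessarily. Peroxide makes nicks and gaps that S1 cuts across, and these would outlast RNase H even if R-loops had formed there. The slight downshift could reflect newly exposed single strands, or just extra incubation. In vitro, a nicked displaced strand can fold on itself, so RNase H uncovers the template for S1, but whether such folds form in cells is unknown.

1. Repeat with a mock RNase H incubation, running samples with and without S1 on neutral gels, and without S1 on alkaline gels. Shorter strands after peroxide would support breaks or abasic sites.

2. Block transcription with 100 µM DRB for an hour beforehand, or overexpress RNase H1. If hybrids fall but the smear stays, the damage is largely independent of them, which is my bet. If both fall, R-loops probably contribute.

3. Harvest at 5, 15, 30 and 60 minutes. Breaks appearing first would fit nicks promoting R-loops.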